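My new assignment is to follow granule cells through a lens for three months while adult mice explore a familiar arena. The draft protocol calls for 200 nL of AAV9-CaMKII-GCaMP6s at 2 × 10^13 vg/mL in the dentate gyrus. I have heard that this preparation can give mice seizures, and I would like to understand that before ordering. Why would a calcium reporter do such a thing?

At this dose it does cause generalized seizures, and some mice die. The trigger is abundant GCaMP6s, rather than the virus alone, and granule-cell expression is enough. Those cells become more excitable, which most likely sets off the attacks. At the molecular level, the sensor might buffer calcium, or its calmodulin might disturb L-type channels.

Without implants, seizures peak at weeks 6–8, and GCaMP6f or dilution to 2 × 10^11 vg/mL nearly eliminates them. Implanted mice may seize sooner. I will order GCaMP6f, verify the signal and record weekly EEG from week 2 through at least week 10.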